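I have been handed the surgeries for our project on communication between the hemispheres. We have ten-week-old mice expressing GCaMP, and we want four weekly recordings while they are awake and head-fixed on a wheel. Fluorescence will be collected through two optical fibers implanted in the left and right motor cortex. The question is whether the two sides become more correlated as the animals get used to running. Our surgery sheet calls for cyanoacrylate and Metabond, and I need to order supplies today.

Weeks of optical recording from both hemispheres make me pause over the adhesive. When a camera looks through intact skull, the glue is part of the optics. Self-curing materials can harden around bubbles or develop drying marks, and each hidden spot also costs the comparison with its opposite number. For that job I would choose UV-cured NOA61 under a coverslip, so I could clear defects before setting it. Labs report mixed results with it, so I would have to check it on a few windows of my own.

But our light travels inside fibers whose tips sit below the bone. Neither excitation nor collected fluorescence has to cross the cement. A cloudy patch in the head cap cannot hide any cortex. What I need from the adhesive is a firm grip for a month, and our usual materials provide that.

I will follow the existing sheet:

1. I will measure transmission through each fiber and reject damaged ones.
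2. Under our approved anesthesia and analgesia, I will expose, clean and dry the skull. This deserves the most care, because leftover tissue or moisture weakens the bond.
3. I will level the head, mark matching coordinates and drill two small holes.
4. I will lower the fibers slowly to equal depths.
5. I will secure them with Metabond and let it harden before releasing the holders.
6. I will tack the head plate down with cyanoacrylate and cement around it, leaving the ferrule ends clean.
7. I will fit dust caps, allow recovery and habituate the mice to the wheel.

At each session I will clean the ferrules, check light power and look for loosening. Before correlating the two traces, I will correct for bleaching and inspect the reference channel for shared movement artifacts.

I am ordering cyanoacrylate and Metabond as usual.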